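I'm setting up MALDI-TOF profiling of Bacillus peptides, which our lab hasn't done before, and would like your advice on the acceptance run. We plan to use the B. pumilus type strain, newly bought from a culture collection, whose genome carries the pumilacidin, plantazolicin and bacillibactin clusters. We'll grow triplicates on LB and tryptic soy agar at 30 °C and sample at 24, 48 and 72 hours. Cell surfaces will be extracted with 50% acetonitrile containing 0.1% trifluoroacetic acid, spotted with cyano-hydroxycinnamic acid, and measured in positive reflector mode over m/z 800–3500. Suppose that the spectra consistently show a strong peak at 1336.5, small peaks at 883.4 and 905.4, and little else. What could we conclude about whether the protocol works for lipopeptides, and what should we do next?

What would I assign these peaks to? The 1336.5 signal fits protonated plantazolicin, while 883.4 and 905.4 are plausibly protonated and sodiated bacillibactin, although slightly high. Both assignments are tentative, and neither compound is a lipopeptide. Pumilacidin should give a family of homologues spaced by 14, with sodium and potassium adducts, at roughly m/z 1030–1130.

Can I pass the protocol on the other two products? No, because they show only that some peptides are extracted and ionized. A cyclic lipopeptide differs in its regulation, solubility and adduct formation, so it could be missed while they appear.

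Should I then blame the method? The mass window covers pumilacidin, and peaks on either side argue against an instrument fault. This matrix and positive mode suit surfactin-family compounds, which also dissolve reasonably in aqueous acetonitrile. Two media and three times make a missed production window less likely. Poor recovery or ion suppression remains possible, but I wouldn't expect either to erase an abundant lipopeptide.

Do I know there was any pumilacidin to detect? I don't, and that is the main gap. A fresh collection culture makes misidentification unlikely, but carrying a cluster doesn't establish production. This strain might have an inactivating mutation or weak expression, which every replicate would share. I therefore couldn't distinguish a nonproducer from a failed assay, and would record lipopeptide performance as unvalidated.

What would I do next? I'd repeat the protocol unchanged alongside a confirmed lipopeptide producer, such as the surfactin producer B. subtilis ATCC 21332, which tests everything from growth to detection. As one precaution, I'd spike authentic surfactin into a portion of the B. pumilus extract to check for suppression.

I expect, with moderate confidence, that both will give clear surfactin signals. If so, I'd accept the protocol for surfactin-family lipopeptides and regard your type strain as probably making little or no pumilacidin under these conditions.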